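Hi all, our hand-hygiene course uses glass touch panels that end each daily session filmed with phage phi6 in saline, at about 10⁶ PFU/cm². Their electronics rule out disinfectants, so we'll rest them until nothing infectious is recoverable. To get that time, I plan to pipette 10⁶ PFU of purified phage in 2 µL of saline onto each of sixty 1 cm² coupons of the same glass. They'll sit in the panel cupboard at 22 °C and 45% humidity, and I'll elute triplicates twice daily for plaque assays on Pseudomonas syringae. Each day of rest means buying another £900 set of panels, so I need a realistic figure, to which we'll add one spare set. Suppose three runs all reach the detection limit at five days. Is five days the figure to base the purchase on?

Five days applies to the panels only if phage dies at the same rate there as on the coupons. The glass, saline, temperature and humidity all match, so none of those is a reason for doubt. Twice-daily triplicates are adequate for a purchase made in whole days, and three agreeing runs make chance an unlikely explanation. A detection limit does not prove sterility, but the stated goal is that nothing be recoverable.

The loading also appears to match, at 10⁶ PFU per square centimetre. However, a 2 µL drop does not cover the coupon. Assuming a footprint 2 to 3 mm across, it occupies about 0.03 to 0.07 cm², making the local phage density roughly 15 to 30 times that on the panels. It dries into a compact deposit of salt and virus, whereas a film dries faster and leaves its material spread out.

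That difference can matter for an enveloped phage such as phi6, whose survival depends on drying history and its immediate surroundings. A crowded deposit may shelter particles, making five days an overestimate. Longer exposure to concentrating brine could instead do more damage, so neither the size nor the direction of the error is assured. Repeating the same spotting method would reproduce any such bias without revealing it. With each unnecessary day costing £900, and too short a rest defeating the purpose, another coupon experiment is cheap by comparison.

Five days is therefore a sound figure for dried drops, but there is good reason not to buy on it yet. Run the time course on coupons filmed and handled as the panels are during a session, at about 10⁶ PFU/cm², and base the purchase on the time those take to reach the detection limit, plus the planned spare set.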